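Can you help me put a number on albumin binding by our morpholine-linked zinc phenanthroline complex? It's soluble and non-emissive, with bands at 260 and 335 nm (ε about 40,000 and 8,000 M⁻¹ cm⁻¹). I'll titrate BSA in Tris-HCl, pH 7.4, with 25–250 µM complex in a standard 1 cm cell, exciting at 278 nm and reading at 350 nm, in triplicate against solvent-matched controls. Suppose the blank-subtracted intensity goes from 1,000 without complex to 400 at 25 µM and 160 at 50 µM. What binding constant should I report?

Your complex absorbs near both working wavelengths, so first consider how much signal it removes without binding anything. At 25 µM in a 1 cm cell, its peak absorbances are 1.0 at 260 nm and 0.2 at 335 nm. Rough values on the shoulders might be 0.6 at 278 nm and 0.15 at 350 nm.

This inner filter effect dims fluorescence by approximately 10^((A278 + A350)/2), or about 2.4-fold at 25 µM and 5.6-fold at 50 µM. That predicts readings near 420 and 180, very close to your 400 and 160. Blank subtraction and solvent controls don't correct this loss, and at 250 µM almost no excitation light would reach the cell's centre.

Measure both absorbances for each mixture and apply the correction, repeating with lower concentrations or a shorter path to keep their sum below roughly 0.3. If little quenching remains, try equilibrium dialysis or calorimetry.

The complex may well bind, but absorption could explain the entire drop, so you shouldn't report a binding constant from these data.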